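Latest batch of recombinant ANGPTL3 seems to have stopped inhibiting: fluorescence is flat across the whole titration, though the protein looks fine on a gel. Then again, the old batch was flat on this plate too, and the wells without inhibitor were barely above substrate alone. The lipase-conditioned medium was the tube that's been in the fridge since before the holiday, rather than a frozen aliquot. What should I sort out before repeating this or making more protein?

Your lipase has most likely died in the fridge. With uninhibited wells barely above background, there was no activity to inhibit, so this plate says nothing about either ANGPTL3 batch. Hold off making more protein.

First run a small plate without inhibitor, comparing a freshly thawed aliquot at a few dilutions with the fridge medium, mock medium and substrate alone. Read kinetically for 30 minutes at 37°C.

- If only the frozen aliquot works, discard the fridge tube and use single-use aliquots from −80°C, thawed on ice.
- If neither works, try fresh substrate and buffer, and check the wavelengths and gain against your last good run. A commercial phospholipase that cleaves your substrate makes a useful positive control.
- If that control works but the frozen medium doesn't, make fresh conditioned medium and confirm expression by western.

Once you have a linear rate several times background, titrate old and new ANGPTL3 side by side with the same preincubation. Only suspect the new batch if the old one inhibits and it doesn't. In future, a quick activity check before each titration will save you protein.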